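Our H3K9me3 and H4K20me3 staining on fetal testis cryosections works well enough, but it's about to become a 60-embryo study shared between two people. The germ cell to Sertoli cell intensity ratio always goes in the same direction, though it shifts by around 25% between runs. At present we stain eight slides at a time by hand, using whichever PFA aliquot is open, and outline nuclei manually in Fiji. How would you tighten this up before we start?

I'd keep most of the staining protocol and standardise fixation, batching and measurement. A consistent direction is encouraging, but a 25% shift could obscure differences between groups.

1. Fix identically, since variable PFA is my first suspect. Freeze single-use aliquots from one batch of 4%, and keep one time and temperature, such as two hours at 4°C for isolated testes. Record any differences for embryos already collected. Routine fixation can understate both marks in mouse germ cells while somatic neighbours stain normally, so the ratio may not cancel it out. This applies around E11.5 and is less certain later, so compare adjacent sections with and without post-fixation in 4% PFA for 30 minutes at 37°C before blocking. If germ cell signal recovers, post-fix throughout.

2. Reserve one lot of each antibody, enough for the study plus repeats. Use one master mix per run, with fixed section thickness, incubation times and any retrieval.

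3. Balance groups, stages and litters across runs and both operators, with coded slides. Eight slides by hand is fine, although a Sequenza rack makes handling more uniform.

4. Include a section from the same reference tissue in every run. Cut plenty now, store them sealed at -80°C, and agree a tolerance for repeating runs.

5. Save one set of imaging settings, avoiding saturation in the chromocentres. Take both cell types from the same fields, and image at a consistent interval after mounting.

6. Replace manual outlines with StarDist or Cellpose on DAPI, assigning identity with markers such as TRA98 and SOX9. Check about 100 nuclei by eye, particularly the paler germ cells, then freeze the settings.

7. Subtract background before calculating ratios, because an offset changes them. Choose your primary measure now: germ cell nuclei are larger, so mean and integrated intensity can disagree.

8. Aim for about 50 nuclei of each type across three sections per embryo. Analyse one log ratio per embryo and mark, accounting for run and litter.

Before starting, have both people stain adjacent sections from three spare embryos on two days, then measure the same images. Disagreement on identical images points to outlining, while differences between adjacent sections point to staining or imaging. If variation stays well above about 10%, process each key comparison within a single run. Also confirm the difference in drying-down nuclear spreads from a few fresh testes, since a fixation artefact can be consistent too.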